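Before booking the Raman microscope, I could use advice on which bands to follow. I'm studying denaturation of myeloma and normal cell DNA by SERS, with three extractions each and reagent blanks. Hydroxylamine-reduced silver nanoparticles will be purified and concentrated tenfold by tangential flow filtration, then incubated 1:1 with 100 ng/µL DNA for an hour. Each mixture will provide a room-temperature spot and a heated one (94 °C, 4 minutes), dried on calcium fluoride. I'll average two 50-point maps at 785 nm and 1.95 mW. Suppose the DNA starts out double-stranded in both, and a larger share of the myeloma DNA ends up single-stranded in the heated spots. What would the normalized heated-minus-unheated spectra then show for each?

During the hour with silver, a DNA duplex keeps its bases mostly stacked inside, with limited access to the metal. At 94 °C in low salt, the strands separate and exposed bases can bind silver through their ring nitrogens and carbonyls, with adenine giving an especially strong signal. On cooling and drying, a strand could pair again, but genomic DNA rarely finds its full complement that quickly, and adsorption holds it back. Local refolding should only trim the signal, and your premise leaves more single-stranded myeloma DNA at measurement.

The silver experiences the same heating, and some aggregation or surface change could alter enhancement. To mislead you, however, it would need to change relative DNA band intensities as much as base exposure does. Four minutes in water is unlikely to reshape these particles greatly, both spots aggregate on drying anyway, and both DNA types share the colloid. Normalization removes most of any overall gain change, while heated and unheated blanks will reveal new background bands. I would expect this to be secondary.

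Both difference spectra should therefore show a similar pattern of increased base signals, with greater amplitude for myeloma DNA. Follow adenine ring breathing near 730 to 735 cm⁻¹ first, then the adenine-rich band near 1330 cm⁻¹. Guanine near 660 to 685 cm⁻¹ and base modes near 1570 cm⁻¹ are useful supporting bands, while 785 to 795 cm⁻¹ is less clear because pyrimidine and backbone signals overlap. Normalize to phosphate near 1090 cm⁻¹ if it is measurable. With total-area normalization, expect negative lobes where the backbone and weaker bands lose relative weight. Normal DNA should show the smaller version of this pattern, although the amplitudes will rank denaturation without directly giving the single-stranded percentage.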